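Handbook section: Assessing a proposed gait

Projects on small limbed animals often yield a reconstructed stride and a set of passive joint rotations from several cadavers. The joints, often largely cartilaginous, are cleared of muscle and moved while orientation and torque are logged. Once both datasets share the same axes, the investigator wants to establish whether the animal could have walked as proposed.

Never reject a stride solely for modestly exceeding the cadaver range. Living joints can pass it by a couple of tens of degrees, although evidence is sparse and the margin must be checked for your species.

1. Seek complete strides from living animals first, preferably by biplanar radiography, because their bone poses are the strongest reference.
2. List individual cadaver extremes with their accompanying rotations, because pooling hides variation and total excursions hide shifts.
3. Review coverage and torque at disputed margins, because operators stop early to protect tissue. Retest more firmly if feasible, excluding damaged or loosened joints.
4. Calculate the gap to the nearest sampled orientation as arccos((trace(AᵀB) − 1)/2), using their rotation matrices A and B, because Euler differences distort distance.
5. Score each cadaver against the rest, because this shows how far a real joint can overshoot. Shared undersampling remains invisible.
6. Simulate with original and expanded limits to reveal whether the verdict changes.

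An excess resembling specimen variation leaves the gait possible but unproven. Bone overlap, disarticulation or an excess far beyond plausible variation warrants rejection.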